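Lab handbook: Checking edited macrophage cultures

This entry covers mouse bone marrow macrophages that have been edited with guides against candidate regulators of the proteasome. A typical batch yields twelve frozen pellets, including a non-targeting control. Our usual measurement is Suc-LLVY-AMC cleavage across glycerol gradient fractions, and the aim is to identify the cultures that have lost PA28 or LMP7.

Most people begin by picking the smallest activity peaks, but that can miss both losses. The peak may barely move without PA28α/β. Standard β5 replaces missing LMP7, and cleavage has been reported to fall, hold or rise, for unknown reasons.

1. Run wild-type, PA28-knockout and LMP7-knockout macrophages first. Results differ between labs and the PA28 evidence is thin, so set thresholds from your own controls' separation and replicate scatter.
2. Load equal protein on each gradient, and divide each summed peak by the control's, so that cultures are comparable.
3. Blot every lysate for both PA28β and LMP7. This step matters most, because a normal peak excludes neither loss.
4. Call depletion from the bands, remembering that PA28β may miss selective PA28α loss or failed docking.
5. Probe hits for core α-subunits, since fewer cores, like inhibition, can lower cleavage. If PA28 and the peak both fall clearly, suspect an additional defect.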